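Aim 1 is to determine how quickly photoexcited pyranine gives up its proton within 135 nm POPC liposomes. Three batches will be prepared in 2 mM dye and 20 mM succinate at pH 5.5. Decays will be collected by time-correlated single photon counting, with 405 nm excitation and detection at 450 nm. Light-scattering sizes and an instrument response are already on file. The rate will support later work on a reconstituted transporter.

We anticipate roughly 5 ns⁻¹, about half the bulk rate. A geometric argument would predict bulk behavior, but it assumes evenly dispersed dye. Inner-leaflet lipid greatly outnumbers the enclosed pyranine, so even weak association could slow much of it.

Each batch will be gel-filtered just before acquisition, because external dye otherwise dominates the signal. We will fit the initial decay convolved with the instrument response, starting at 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹. The recombination tail will be analyzed separately. The result will be reported as an effective rate covering free and associated dye.

Free dye and unfiltered liposomes will be run at identical buffer and pH, and both should appear bulk-like. A filtered batch near 9 ns⁻¹ will be checked for leakage or poor separation before interpretation.

Support for the expected value is limited and binding is only inferred, so we will measure anisotropy and vary loading and salt. These liposomes will be the transporter's baseline. Questions about surface protons will use a lipid-tethered probe, since slowed dye can still miss them.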